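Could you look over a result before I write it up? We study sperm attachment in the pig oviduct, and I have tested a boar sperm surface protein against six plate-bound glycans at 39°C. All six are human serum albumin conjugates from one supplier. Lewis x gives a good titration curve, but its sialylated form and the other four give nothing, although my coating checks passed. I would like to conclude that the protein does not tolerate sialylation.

Hold that conclusion until you have tried a second presentation. Your checks establish that the sialylated glycan is on the plate, but its spacer, density or carrier may not suit your protein.

1. Buy all six on polyacrylamide too, plus both unmodified carriers. Check whether the products differ in core sugars, since shortened epitopes can fail.
2. Coat the two sets together at about 10 µg/ml, verify coating and titrate at 39°C and 4°C. Subtract each carrier's own background.
3. Test cells transfected with glycosyltransferases to display sialyl Lewis x, alongside empty-vector cells. Their mixed glycans can corroborate an assignment without proving it.
4. Compete any positives with soluble conjugate, beginning around 400 µg/ml, using a non-binder as control.

If sialyl Lewis x binds specifically on polyacrylamide alone, show both results and call it presentation-dependent. If all four conditions fail with working controls, report no detectable binding, unless the cells disagree, which leaves it unresolved. There is too little evidence to predict how often switching carriers uncovers a ligand.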